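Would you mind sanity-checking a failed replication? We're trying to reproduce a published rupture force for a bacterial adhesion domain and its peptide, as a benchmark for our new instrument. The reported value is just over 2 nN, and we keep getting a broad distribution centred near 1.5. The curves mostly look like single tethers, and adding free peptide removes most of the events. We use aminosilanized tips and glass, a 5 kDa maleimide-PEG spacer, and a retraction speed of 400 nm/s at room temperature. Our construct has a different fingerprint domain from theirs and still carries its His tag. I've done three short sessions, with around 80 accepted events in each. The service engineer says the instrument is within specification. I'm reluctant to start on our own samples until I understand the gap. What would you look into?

I would check loading rate and force calibration first, since together they could explain the gap. Your peptide competition suggests the interaction itself is specific.

1. Compare loading rates in pN/s, using the slope just before rupture. The published value may come from faster pulls or a stiffer tether. Run 400, 1,600 and 6,400 nm/s with one lever and overlay the results on theirs, bearing in mind that speed alone may not explain 25%.

2. Recheck calibration, which can be wrong on an instrument within specification. Repeat the deflection sensitivity on bare glass, compare thermal and Sader spring constants, and confirm that the detector is linear to 2 nN. If your fingerprint also unfolds 25% below its literature force at a matched rate, suspect calibration.

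3. Your tether may be breaking first, since silane and maleimide linkages can fail in this range. Competition wouldn't reveal that. Suspect it if hits decline quickly, and try fresh, cured monoalkoxy aminosilane. Fresh maleimide adducts are weaker until their ring hydrolyses, which repeated stretching promotes, so short sessions may leave more of them weak. To test this, treat both tip and glass with mildly alkaline buffer after coupling, if the proteins tolerate it, and see whether forces rise.

4. Confirm that both partners are anchored through the same termini as in the paper, because geometry strongly affects strength. The His tag and fingerprint matter mainly if they alter that geometry or block a required free terminus.

Plot your sessions separately, as shifted peaks point to calibration, and accept only curves with the complete fingerprint. If the gap persists, request the authors' exact constructs and use their cantilever type.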